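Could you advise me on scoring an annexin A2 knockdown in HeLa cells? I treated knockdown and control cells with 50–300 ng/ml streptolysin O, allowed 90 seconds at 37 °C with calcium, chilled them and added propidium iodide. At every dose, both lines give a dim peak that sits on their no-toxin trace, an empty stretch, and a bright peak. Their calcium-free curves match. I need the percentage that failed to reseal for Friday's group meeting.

A quick valley gate would overstate repair if partly resealed cells had shifted the dim peak rightward or formed an intermediate population. That would call for gating at the no-toxin population's upper edge. Your dim peaks stay put and the gap is empty, even after brief repair across doses, so go ahead with one fixed valley gate. At each dose, report 100 × (P − P₀)/(100 − P₀), where P and P₀ are the bright percentages with and without toxin. Labs differ on whether partial resealing appears, so overlay each new replicate too.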